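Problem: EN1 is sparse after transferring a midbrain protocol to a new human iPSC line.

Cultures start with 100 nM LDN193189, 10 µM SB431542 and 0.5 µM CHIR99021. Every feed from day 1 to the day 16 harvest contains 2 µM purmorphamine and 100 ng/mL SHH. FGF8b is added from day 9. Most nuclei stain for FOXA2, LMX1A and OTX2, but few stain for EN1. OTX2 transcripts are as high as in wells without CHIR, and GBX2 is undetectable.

Likely cause: Early WNT activation is too weak for this line, leaving the cells too anterior.

The same staining pattern can occur when purmorphamine is removed after about a week because FOXA2 looks complete. In that situation, extending it deserves a test. These cultures receive it up to harvest, so early withdrawal is excluded and ordinary CHIR titration is the right response. Undiminished OTX2 supports this reading, and the floor of the caudal diencephalon also expresses FOXA2 and LMX1A.

To correct the problem, work through these steps.

1. Stain a known EN1-positive sample alongside the cultures to confirm that the antibody and fixation work.
2. Seed sister wells at equal density and start them on day 0 with 0.5, 0.65, 0.8, 1.0 or 1.2 µM CHIR. Include a well without CHIR as the transcript reference.
3. Leave the Hedgehog schedule, SMAD inhibitors, FGF8b and harvest day unchanged, so that any difference can be attributed to CHIR.
4. Measure OTX2, GBX2 and KROX20 transcripts. Look for doses at which OTX2 dips modestly without GBX2 induction. A steep loss of OTX2 with rising hindbrain markers means that the dose is too high.
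5. On day 16, count EN1/LMX1A double-positive cells as a fraction of all nuclei. Confirm that FOXA2 remains widespread and that the EN1-positive cells also contain OTX2, because EN1 alone could indicate anterior hindbrain.
6. Repeat the promising doses in at least three differentiations, and adopt the one that reliably gives the largest double-positive fraction while passing those checks.
7. If the yield is still inadequate, separately test raising CHIR to 7 µM from day 11 until patterning ends.
8. Mature a sample from the final condition and check that its TH-positive neurons retain EN1 and FOXA2.

Record the selected dose for this line, and expect to titrate again for the next one.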